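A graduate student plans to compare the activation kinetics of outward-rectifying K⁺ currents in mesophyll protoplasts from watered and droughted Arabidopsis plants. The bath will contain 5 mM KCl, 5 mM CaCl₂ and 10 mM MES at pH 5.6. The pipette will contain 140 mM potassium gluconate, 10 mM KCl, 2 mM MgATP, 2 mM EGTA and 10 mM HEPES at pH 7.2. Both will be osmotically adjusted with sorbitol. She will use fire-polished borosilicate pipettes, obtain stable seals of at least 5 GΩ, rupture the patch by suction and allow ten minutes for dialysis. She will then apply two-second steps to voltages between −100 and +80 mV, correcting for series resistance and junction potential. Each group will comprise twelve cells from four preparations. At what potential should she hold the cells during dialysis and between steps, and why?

The solutions place about 150 mM potassium inside the cell and 5 mM outside, giving a Nernst potential near −86 mV at room temperature, or a few millivolts less negative when activities are used. Plant outward rectifiers open at voltages positive to this value, with a threshold that shifts with external potassium. To measure how they activate, the student needs them closed before each step.

Consider what could happen at a holding potential such as −40 mV. Some channels may already be open, adding an instantaneous current and shortening the apparent activation delay. Others may sit in closed states close to opening. If drought shifts the voltage dependence, the two groups would begin from different states, and she could mistake that for a change in opening rate. Ten minutes of depolarization could also encourage slow inactivation.

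Would a very negative potential be safer, then? Once nearly all the channels are closed, further hyperpolarization gains little, although it may lengthen the delay by driving them into deeper closed states. Beyond roughly −100 to −120 mV, it also risks opening inward rectifiers and straining the membrane throughout dialysis. The useful range therefore lies near the potassium equilibrium potential, where both channel types should be mostly shut and little potassium flows.

Leak is no strong objection to that range, since a 5 GΩ seal passes only about 16 pA at −80 mV. The gluconate solution creates an appreciable junction potential, but she is already correcting for it. Nor does she need to match each group's natural resting potential, because the comparison calls for a common starting voltage.

Time at the holding potential matters in a similar way. Channels opened by a two-second step need time to close, and too short a pause would make the next response look faster. Once they have recovered, extra waiting only allows more rundown.

She should hold all cells at −80 mV, after junction correction, both during dialysis and between steps. We can be confident in that voltage, but less sure of the recovery time. About ten seconds between steps is reasonable, provided a repeated step to +80 mV gives superimposable traces in the first cells from each group.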